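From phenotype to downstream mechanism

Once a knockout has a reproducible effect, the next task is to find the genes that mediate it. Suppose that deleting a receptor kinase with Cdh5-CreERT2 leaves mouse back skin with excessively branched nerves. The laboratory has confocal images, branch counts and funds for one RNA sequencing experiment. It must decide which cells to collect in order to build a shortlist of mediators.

The usual approach is to sequence CD31-positive cells, which throws away a possible source of the phenotype. Perineurial cells surrounding nerves lack CD31, yet express VE-cadherin, recombine with this driver and can influence branching when they lose a receptor.

Sort on a Cre reporter instead, and analyze Pecam1-positive endothelium separately from Pecam1-negative cells expressing Krt19 and Slc2a1. Before pursuing either shortlist, locate the requirement genetically. Use Krt19-CreERT to test perineurium, remembering that its sparse activity can miss an effect, or a proven perineurium-sparing driver to test vessels. The original knockout implicates only Cdh5-expressing cells collectively.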